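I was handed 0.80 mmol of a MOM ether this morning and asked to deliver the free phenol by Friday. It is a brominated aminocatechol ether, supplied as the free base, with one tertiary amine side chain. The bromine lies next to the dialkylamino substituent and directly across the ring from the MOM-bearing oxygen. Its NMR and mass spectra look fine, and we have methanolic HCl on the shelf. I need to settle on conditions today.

What matters is the ring after deprotection. Hydroxyl and amino groups will both activate the brominated carbon toward protonation, so halide could carry the bromine off. With HCl, I risk getting both the debrominated arene and an aryl chloride I may never separate. Shortening the reaction would leave that chemistry available. With HBr, the liberated halogen would be Br₂, which can put bromine back.

That mechanism is only proposed, and the precedent is a single substrate, so I will try a tenth of my material first.

Scaled to the whole batch, the recipe needs 8 mL of dry methanol at −60 °C and 0.24 mL of acetyl bromide, about 4 equivalents, added slowly because of the exotherm. I will stir for 30 minutes cold and about 12 hours at room temperature, check conversion, and evaporate straight to the hydrobromide. I will keep chloride and scavengers out.

NMR could hide the chloro compound, so I want LC-MS, checking 44 and 78 units below the ⁷⁹Br ion. The yield must wait for bromide analysis, since the aniline may also be protonated.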